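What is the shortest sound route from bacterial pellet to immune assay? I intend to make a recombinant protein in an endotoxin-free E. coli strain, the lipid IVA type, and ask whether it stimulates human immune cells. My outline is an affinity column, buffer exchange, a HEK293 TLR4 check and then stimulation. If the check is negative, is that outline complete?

Add polymyxin B resin, or switch to mammalian expression if practical. Lipid IVA does not trigger human TLR4, but affinity-purified protein from that strain still strongly activates THP-1 reporters with added TLR4, MD2 and CD14, even when your check is negative. The resin takes away much of that activity.

Dialyze into phosphate buffer, pH 7.4, with 150 mM NaCl, and put some protein aside. Wash 200 µl of resin twice in endotoxin-free PBS, mix it continuously with 1 mg of protein in 1 ml for 8 hours at room temperature, and remove the beads. Check recovery and function.

Now run treated and untreated protein on those engineered reporters with buffer, ultrapure LPS and lipopeptide controls. Equalize the protein concentrations, because otherwise loss looks like success. The parent line would falsely reassure you: it senses synthetic TLR2 ligands well but this background only weakly.

The evidence covers a single cobalt-purified protein, so let your own plate decide. If untreated material is silent with working controls, it shows no need for resin. If it is active, treat, retest and confirm on your intended cells.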